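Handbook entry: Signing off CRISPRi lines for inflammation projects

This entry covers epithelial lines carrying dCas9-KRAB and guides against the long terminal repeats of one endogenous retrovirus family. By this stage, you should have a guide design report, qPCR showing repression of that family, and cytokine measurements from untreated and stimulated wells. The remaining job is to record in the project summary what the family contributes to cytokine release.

1. Select about five additional expressed families, including ones lacking guide matches. Repressing one family might quiet others through reduced interferon or NF-κB signaling, which design software cannot predict.
2. Run family-specific qPCR for every guide and condition. Include no-reverse-transcriptase controls, because genomic copies also amplify.
3. Compute 2^(−ΔΔCt) against reference genes and non-targeting guides. Record "spared" only when the confidence interval excludes a meaningful decrease, since noise can hide one.
4. If others decline, credit the cytokine change to several families, because the target's share remains unknown. Feedback itself is unproven.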